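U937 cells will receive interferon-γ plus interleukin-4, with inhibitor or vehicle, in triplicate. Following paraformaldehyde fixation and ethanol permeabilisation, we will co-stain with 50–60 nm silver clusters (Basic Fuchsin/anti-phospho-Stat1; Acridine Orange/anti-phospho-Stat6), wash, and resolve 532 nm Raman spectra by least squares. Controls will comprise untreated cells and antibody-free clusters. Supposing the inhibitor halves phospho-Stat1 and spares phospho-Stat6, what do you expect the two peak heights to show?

The Basic Fuchsin peak should fall to roughly half its vehicle value after background subtraction, while the Acridine Orange peak should stay about the same. With vehicle, both should stand above the untreated cells, since interferon-γ activates Stat1 and interleukin-4 activates Stat6.

Each dye reports the number of bound clusters carrying its antibody, and averaging across cells smooths out differences in brightness between clusters. The main question in a two-colour experiment is whether one signal leaks into the other, which would make a selective inhibitor appear to affect both. That would require spectra too similar to separate, or one signal overwhelming the other. These dyes have distinct patterns of narrow Raman bands, and least-squares fitting uses the whole pattern, so partial overlap should contribute little error to a twofold change.

Incomplete access of the clusters to the cell interior affects inhibitor and vehicle samples similarly, and the antibody-free clusters estimate particle sticking. The design is suitable for showing selective inhibition of Stat1 phosphorylation.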